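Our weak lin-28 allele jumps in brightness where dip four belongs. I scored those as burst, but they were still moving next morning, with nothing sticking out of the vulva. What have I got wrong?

You took the jump as proof of rupture, but my best bet is a fourth molt in which the pharyngeal cuticle failed to shed. These are the possibilities, likeliest first.

1. The fourth molt is defective. With partial lin-28 loss, failed shedding can replace the dip with a rise, though why the light increases is unclear. A leaky cuticle could also hide the dip.
2. There is no fourth molt. Precocious adults keep feeding and brightening while controls dip. This fits better if the raw trace climbs smoothly, so check it before any detrending.
3. A small rupture has resealed. This is less likely with a clean vulva, but would leave local damage visible at high magnification.

The quickest check is to examine their heads by DIC for old cuticle attached through the mouth plug, or a partly torn-out pharynx. Check the vulva and alae too. Use worms from the assay wells, matched to their traces and including any with normal dips, because the defect may not appear on agar.

If the heads look normal, watch about ten mutants every 20 to 30 minutes across that window. A pumping pause with loosening cuticle indicates a molt, whereas continuous pumping argues against one. Then stain live animals from before and after the jump with Hoechst 33258, at about 1 µg/ml for 15 to 30 minutes, alongside wild type. Stained hypodermal nuclei indicate a leak.

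For now, rescore them as "signal rise, alive, fourth molt undetermined", reserving "burst" for visible extrusion. Their first three molts remain usable, and you can time the fourth by eye if necessary. If shedding failed, report three completed molts and an attempted fourth.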